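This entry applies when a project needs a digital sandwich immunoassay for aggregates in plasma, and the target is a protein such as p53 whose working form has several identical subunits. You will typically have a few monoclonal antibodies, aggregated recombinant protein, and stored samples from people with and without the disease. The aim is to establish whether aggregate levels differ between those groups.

1. Capture through an epitope available in every conformation, so that folding does not restrict what is collected. For p53, use DO-1.

2. Prepare a detector against an epitope that only unfolding exposes, such as PAb240 for p53. Reusing the capture antibody rejects monomers but admits native oligomers, which probably explains its high background in healthy plasma.

3. Run both detector options on no fewer than ten cases and ten controls collected the same way. Retain the pair giving clear separation and near-blank controls, even when its signal is lower. This choice outweighs later tuning.

4. Reserve recombinant aggregates for positive controls, because they can make the less discriminating pair look best. Calibrate with silica particles bearing both epitope peptides, which are more reproducible.

5. Normalise to total protein and examine outliers for anti-mouse antibodies, since protein content and interference can both mimic a difference.

6. Confirm clusters by pull-down and super-resolution imaging against denatured monomer, because unfolded monomers may contribute signal.

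7. Validate cutoffs on independent samples. Beyond p53 this design is unproven, so let step 3 decide.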